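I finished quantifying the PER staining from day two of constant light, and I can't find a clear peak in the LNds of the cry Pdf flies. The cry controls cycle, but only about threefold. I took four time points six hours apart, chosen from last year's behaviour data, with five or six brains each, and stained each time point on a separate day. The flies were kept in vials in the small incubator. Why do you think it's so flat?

The doubles are probably really damped, since without CRY and PDF, PER in the CRY-positive LNds tends to stay nuclear and cycle weakly, even in LD. But each time point was stained on a different day, so batch variation could hide a modest rhythm. Six-hour spacing could also miss a shifted peak, and last year's behaviour is a poor guide, because the doubles' activity phase moves with brightness and need not track PER. Threefold cycling in controls is respectable.

Plot your existing LNds individually. Bright and dim cells within a brain suggest differing phases or subtypes, whereas uniformly middling cells suggest damping.

Next time, sample eight to ten brains every three hours, with activity monitors running in that same incubator at the same measured light intensity. Fix for identical times, then stain everything together and image with fixed settings, scoring nuclear and cytoplasmic PER blind. Include the last LD day, where strong cycling in the controls would validate the staining even if the doubles are already nearly flat.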